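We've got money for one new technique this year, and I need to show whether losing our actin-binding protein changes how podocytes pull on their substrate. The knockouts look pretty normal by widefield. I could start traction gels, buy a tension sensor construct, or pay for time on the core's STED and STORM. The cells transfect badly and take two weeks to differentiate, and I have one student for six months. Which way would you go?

I'd go with traction gels. They directly measure how hard cells pull, need no transfection and are realistic for one student in six months. A normal widefield appearance doesn't argue against a force defect, because traction can change considerably without obvious structural changes.

Here is how I'd set it up:

- Start with polyacrylamide gels of about 10 kPa, containing 0.2 µm fluorescent beads and coated with collagen IV or laminin 521 through sulfo-SANPAH. Go softer if the beads barely move.
- Differentiate the cells in ordinary dishes, then replate sparsely around day 12 and measure 24 to 48 hours later, since coatings may not last two weeks. Confirm that synaptopodin staining survives replating.
- Image the beads under live cells, then remove the cells with SDS for the relaxed reference. Free Fiji plugins can calculate the displacements and tractions, but keep the regularisation the same for both genotypes.
- Aim for 20 to 30 cells per genotype in each of at least three independent differentiations, ideally with two knockout clones or a lentiviral rescue. Report strain energy and mean traction alongside spread area, and use blebbistatin as a control.

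Allow two months to get the method working, three for data and one for analysis. Start a differentiation every week and have the student practise on undifferentiated cells, so a failed batch of gels doesn't cost a fortnight. If gel making is still unreliable after six weeks, buy them ready made. Should baseline traction look identical, try a second stiffness or a contractile stimulus such as LPA before concluding there is no effect.

A tension sensor is better when you need the load across one particular protein, such as vinculin, but stable lines and FRET controls could consume your six months. STED or STORM shows organisation rather than force, so it would make a good follow-up once you have a traction phenotype to explain.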